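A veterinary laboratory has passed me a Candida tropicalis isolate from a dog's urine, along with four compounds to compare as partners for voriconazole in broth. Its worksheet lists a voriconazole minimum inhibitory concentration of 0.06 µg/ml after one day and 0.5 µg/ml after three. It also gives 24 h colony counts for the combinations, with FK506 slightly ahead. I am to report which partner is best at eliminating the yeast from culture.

The inhibitory concentration rises about eightfold with incubation. Anything over twofold points to tolerance, so this isolate can grow slowly at concentrations that initially hold it back. I cannot trust FK506's first-day lead, since in C. albicans its combination with fluconazole can kill early and then allow regrowth. That evidence is slim and concerns another species and azole, so I need to look directly.

I will start replicates near 10⁵ cells/ml, including untreated and single-drug tubes, and count at 0, 24, 48 and 72 h. Even clear tubes get sampled. Washed cells will go onto drug-free agar, both as 100 µl undiluted and across a broad dilution range.

My ranking will use log₁₀(initial count/72 h count), with three logs as the fungicidal mark. I will separately note early kill and any climb from the minimum that exceeds replicate scatter. Partners finishing below 10 cells/ml will tie, and I will incubate longer if the order is still shifting. The result will describe these cultures without establishing what would cure the dog.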